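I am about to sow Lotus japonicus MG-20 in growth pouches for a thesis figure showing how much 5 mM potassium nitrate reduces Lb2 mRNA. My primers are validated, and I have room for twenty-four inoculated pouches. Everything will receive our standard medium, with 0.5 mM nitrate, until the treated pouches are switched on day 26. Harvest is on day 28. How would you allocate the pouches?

Change the medium first, leaving out all nitrogen from inoculation onward. Although 0.5 mM nitrate lets nodules form, it can roughly halve Lb2 mRNA within two days, so your figure might show only half the real fold repression.

On day 26, make four sets of six pouches. One stays nitrate-free, one gets 0.5 mM KNO₃, one gets 5 mM KNO₃, and one gets 5 mM KCl as a salt check. Harvest them all on day 28 and plot everything relative to the nitrate-free set, showing 0.5 mM as a treatment in its own right.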